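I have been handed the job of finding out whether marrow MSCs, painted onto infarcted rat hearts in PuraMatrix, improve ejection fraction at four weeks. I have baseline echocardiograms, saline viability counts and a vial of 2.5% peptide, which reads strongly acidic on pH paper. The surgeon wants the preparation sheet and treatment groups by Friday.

A rushed experiment could declare the cells ineffective when they had died or slid away on the first day. My instinct is to neutralize the peptide with NaOH, but that makes compact clumps and increases cell death. Sonicating those clumps rescues viability, yet the material leaves a beating heart within an hour. It probably has to finish assembling on the tissue.

So my sheet will say to add no base. MSCs tolerate the mixture's pH of 4–5 for an hour. What I must control is final peptide, at 0.8–1.0%, since less holds poorly and 1.2% harms cells.

For each rat, I will sonicate the stock and bring 26 µL to 40 µL with concentrated sucrose, reaching about 10% sucrose. Once the heart is exposed, I will mix in a million cells in 40 µL Hanks' solution and apply it dropwise.

Before scheduling cell and gel-only groups, I need dead-cell staining against saline at 10 and 60 minutes. I also need to see labeled cells on the heart an hour after chest closure, because sticking to glass can mislead.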